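Dear colleague,

Regressing diffusion MRI on stained brain sections is meant to reveal which tissue feature drives the signal. But where fibres are more dispersed, myelin also tends to be sparser, so the dispersion slope includes density and can point to the wrong explanation.

Likewise, a microscope that senses height with a hovering pipette rides lower over strongly charged ground. A nearly neutral coating on that ground gains apparent thickness. In both cases, an uninvited quantity enters the result under another's name.

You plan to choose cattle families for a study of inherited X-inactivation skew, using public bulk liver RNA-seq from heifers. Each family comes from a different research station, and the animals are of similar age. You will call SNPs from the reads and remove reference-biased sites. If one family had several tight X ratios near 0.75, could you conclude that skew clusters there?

Your ranking could admit an extra quantity too, favouring whichever family has most of it. In place of myelin or charge, you have allelic imbalance across entire libraries, which some public cattle samples retain after filtering. Pooling or chimerism might explain it. You could end up pursuing a family whose X-inactivation is ordinary.

Those X ratios alone would not demonstrate skew, and here the remedy is exclusion rather than adjustment. For every heifer, apply the same calling, filters and folded fit to two autosomes matched to the X in size. Set her aside if either gives at least 0.60, and see whether the family still stands out.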